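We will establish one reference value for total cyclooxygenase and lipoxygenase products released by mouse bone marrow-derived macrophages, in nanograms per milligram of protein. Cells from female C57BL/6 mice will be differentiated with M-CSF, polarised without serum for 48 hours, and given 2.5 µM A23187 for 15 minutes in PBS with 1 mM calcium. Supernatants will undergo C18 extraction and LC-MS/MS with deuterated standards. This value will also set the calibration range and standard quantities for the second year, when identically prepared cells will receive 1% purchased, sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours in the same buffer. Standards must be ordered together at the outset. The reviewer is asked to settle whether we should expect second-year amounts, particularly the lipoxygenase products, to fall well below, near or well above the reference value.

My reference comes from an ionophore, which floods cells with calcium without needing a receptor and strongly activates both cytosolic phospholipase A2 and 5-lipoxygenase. That is its textbook action, and I need to know how well its reputation carries over to the cells I actually have. Macrophages from different sources carry different amounts of these enzymes, and mine have been grown from marrow in M-CSF and then kept for two days without serum. Preparing them identically in both years does not guarantee that they respond equally well to two different triggers. This gives me reason to doubt the reference as a guide, but no forecast.

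Only experimental results in this cell type, so far limited, can supply the forecast. Ionophore works well in human and peritoneal macrophages, yet fifteen minutes of it can release rather little from these cells, whereas three hours of conditioned medium yields considerably more across the cyclooxygenase and lipoxygenase pathways. Not every laboratory agrees, and I cannot give a dependable fold difference or a proven cause.

I therefore expect second-year amounts well above the reference, including the lipoxygenase products, though I hold that provisionally. I would put the ionophore value near the bottom of the calibration range and order enough standards to reach two orders of magnitude higher, purely as headroom. I would check this with a small paired comparison of the two stimuli before fixing the curves and deuterated spikes.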